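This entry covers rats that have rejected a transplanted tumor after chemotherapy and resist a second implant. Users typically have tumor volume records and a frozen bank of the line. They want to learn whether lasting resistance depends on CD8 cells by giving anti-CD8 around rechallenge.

1. Stain the tumor with the depleting clone before dosing any rat. Whatever its lineage, it might express CD8, letting the antibody suppress growth and conceal lost resistance.
2. Test both banked cells and tumors from untreated rats, since expression can shift. Use Fc block, isotype and splenocyte controls, and exclude dead cells and host lymphocytes to avoid misleading signals.
3. Deplete normally if the tumor is negative. Otherwise, rechallenge with a target knockout, which the antibody cannot bind. First verify that it grows normally, is still rejected by immune rats and is not directly affected by the antibody.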